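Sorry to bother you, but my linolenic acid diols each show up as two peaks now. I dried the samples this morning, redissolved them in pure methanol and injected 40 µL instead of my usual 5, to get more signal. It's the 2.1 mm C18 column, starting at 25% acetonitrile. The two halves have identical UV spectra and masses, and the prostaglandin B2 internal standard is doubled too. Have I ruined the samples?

No, your samples are almost certainly fine. On a 2.1 mm column, 40 µL of methanol is a large plug of solvent much stronger than 25% acetonitrile, so it carries part of each compound ahead and splits the peak. The doubled prostaglandin B2 is the giveaway, and the matching spectra and masses fit too.

1. Inject 5 µL from the same vial. Single peaks will confirm that the injection was the cause.
2. For more signal, concentrate the sample under nitrogen and make it up in about 30% methanol. Dissolve it in the methanol first, for example 15 µL, and then add 35 µL of water, so that the diols come off the glass.
3. Try 10, 20 and 40 µL with a standard or spare sample, and use the largest volume that gives sharp peaks and proportional areas. Check that your loop can take that volume.

If the solution turns cloudy or recovery drops, use a smaller volume of 50 to 60% methanol and inject 5 to 10 µL. Should even the original 5 µL injection now split, remake the inlet fitting and replace the guard, then try another column, since a blocked frit or void also doubles every peak.

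Keep the vials capped, cold and dark meanwhile, and rerun today's samples before quantifying them.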